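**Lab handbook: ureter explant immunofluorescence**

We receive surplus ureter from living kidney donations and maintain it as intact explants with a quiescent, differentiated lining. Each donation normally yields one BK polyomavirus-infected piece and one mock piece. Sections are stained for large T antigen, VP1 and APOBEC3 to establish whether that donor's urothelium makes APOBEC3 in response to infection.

1. Fix both pieces around day 21. APOBEC3 accompanies late cell damage, and day 14 tissue can be full of viral antigen yet nearly blank for it.
2. Do not bring fixation forward to prevent shedding. Many infected cells persist, and signal develops where they exit.
3. Verify that VP1-positive cells are being extruded before accepting a negative, because the date is approximate and thinly supported. If none are, extend subsequent cultures while mocks remain healthy.
4. Score adjoining virus-negative cells separately against mock, since they carry most of the staining.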